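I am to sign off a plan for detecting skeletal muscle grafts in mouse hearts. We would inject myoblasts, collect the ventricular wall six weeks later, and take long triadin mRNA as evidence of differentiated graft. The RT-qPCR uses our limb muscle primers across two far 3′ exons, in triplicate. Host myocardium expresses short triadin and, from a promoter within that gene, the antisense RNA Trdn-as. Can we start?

We would be treating a signal as proof of identity among neighbours it was never tested against. If those neighbours produce it too, their output gets attributed to the population of interest. I remember this from hatchling flatworms, where the germ cell marker nanos also appears in cells that are probably somatic, and so exaggerates female germ cell numbers.

Our neighbour is the host heart, and it does produce the signal. Its Trdn-as promoter is bidirectional, giving a non-coding sense RNA with an unannotated first exon spliced to triadin's remaining 3′ exons. Our primers would amplify that perfectly well. A heart with no surviving graft could score positive, and all three replicates would agree.

I won't approve it until the forward primer is moved upstream of the internal promoter. The new product should run from the last shared sequence, around exon 8, into the first skeletal-specific exons, around 9–10, without the cardiac-specific end. It must depend on splicing, since antisense transcription extends to exon 8. I'll first try both pairs on uninjected hearts, calibrated to limb muscle. The upstream pair should give the lower value, but vehicle-injected hearts will set the background that grafted hearts must exceed, since injured myocardium might make some long triadin itself.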